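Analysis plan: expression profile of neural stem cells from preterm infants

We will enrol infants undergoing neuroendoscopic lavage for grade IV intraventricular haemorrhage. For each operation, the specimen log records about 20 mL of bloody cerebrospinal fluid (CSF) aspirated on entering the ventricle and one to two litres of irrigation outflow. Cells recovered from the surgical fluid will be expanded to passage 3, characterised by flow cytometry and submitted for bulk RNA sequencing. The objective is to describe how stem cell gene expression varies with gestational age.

The primary analysis will include only cultures grown from the first syringe of undiluted CSF, drawn before any Ringer's solution enters. Irrigation outflow, if retained, will be cultured separately. Pooled cultures and those of uncertain origin will be excluded.

Using all the fluid would seem to secure more RNA, but lavage tends to give cultures with less than half the CD133-positive proportion, even at passage 3. Because bulk sequencing averages over every cell, varying contributions from lavage could mimic or obscure an effect of age.

Each first draw will be promptly centrifuged at 370 × g for 10 minutes and plated on Matrigel in neural stem cell medium containing EGF, FGF2 and LIF. Before extracting RNA, we will confirm that CD45 is absent and record the CD133-positive fraction, anticipating roughly 60% with wide donor variation. That fraction will be reported beside each expression profile.

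Support for this sampling rule is limited. Wherever both fractions grow, we will compare their CD133 proportions within the same infant at the same passage.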